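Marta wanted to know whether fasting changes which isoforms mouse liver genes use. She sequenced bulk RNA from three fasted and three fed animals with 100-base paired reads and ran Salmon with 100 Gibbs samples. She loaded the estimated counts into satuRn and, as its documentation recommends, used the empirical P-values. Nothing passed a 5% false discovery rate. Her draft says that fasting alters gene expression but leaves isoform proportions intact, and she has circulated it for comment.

A short read often fits several isoforms, which makes estimated transcript counts more variable than ordinary counts. Dividing each transcript by its overdispersion, measured from the Gibbs samples, restores roughly negative binomial behavior and lets edgeR test usage well.

Marta's empty list says little, because satuRn has very little power with three to five animals per group. The rewritten diffSplice on divided counts is much more sensitive and controls false discoveries. She should reanalyze as follows.

1. Install at least edgeR 4.6 and limma 3.64, and avoid the older diffSpliceDGE.
2. Import the folders with `catch <- catchSalmon(paths)` and compute `catch$counts / catch$annotation$Overdispersion`.
3. Put the divided counts and gene identifiers in a DGEList, and only then apply filterByExpr and normLibSizes.
4. Fit the fasting comparison with glmQLFit. If sample weights or random blocks are needed, use voomLmFit, accepting slightly liberal transcript tests.
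5. Run diffSplice with the gene identifiers and the fasting coefficient. This compares each transcript's log-fold-change with those of its gene's other transcripts.
6. Rank with topSplice, using t-tests for transcripts. For genes, Simes P-values favor one standout isoform, while F-tests favor several changing together.

She should not pass the divided matrix to every package. Her raw estimates were the right input for satuRn, where division brings more false discoveries to the top. DEXSeq benefits from division, but only its gene-level tests should be trusted. DRIMSeq gives too many false discoveries with either input.

This advice rests on simulations by the diffSplice developers, and findings elsewhere are mixed. Marta should therefore plot biological coefficient of variation against abundance before and after dividing. Ambiguous transcripts should rejoin the trend, and the prior degrees of freedom should rise. Her t-test and F-test P-value histograms should be flat except for a peak near zero.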